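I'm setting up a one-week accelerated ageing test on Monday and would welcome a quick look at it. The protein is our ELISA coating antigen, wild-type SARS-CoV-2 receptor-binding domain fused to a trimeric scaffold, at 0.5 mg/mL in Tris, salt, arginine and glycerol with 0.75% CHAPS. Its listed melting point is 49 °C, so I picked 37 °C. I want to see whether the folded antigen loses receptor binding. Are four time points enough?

Days 0, 1, 3 and 7 will do, each against a −70 °C reference, but use about 25 °C. CHAPS at that concentration appears to pull this construct's midpoint from 49 °C down to roughly 37 °C, so your setting would immediately unfold about half. Confirm this before Monday by running tryptophan fluorescence melting curves in your exact buffer, with and without CHAPS. Stay below where your formulation's curve leaves baseline, starting 10–12 °C under its midpoint. Experience with other proteins and detergents is mixed, and some gain stability, so measure each combination separately.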